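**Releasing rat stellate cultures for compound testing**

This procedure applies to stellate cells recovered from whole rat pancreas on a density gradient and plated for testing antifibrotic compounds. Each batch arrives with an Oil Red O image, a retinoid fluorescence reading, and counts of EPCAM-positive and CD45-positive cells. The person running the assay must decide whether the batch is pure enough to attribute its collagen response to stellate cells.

1. Check for mesothelium on assay day. It passes the checks above and can form roughly a third of mouse preparations, though evidence is limited and rats may differ.
2. Count GPM6A-positive cells among all nuclei to estimate its share, first confirming that the antibody labels rat pancreatic surface.
3. Compare mesothelial Msln and Upk1b with fibroblast Dpt by qPCR for independent confirmation.
4. Hold mixed batches for positive fibroblast selection and retesting, because EPCAM and CD45 exclusion leaves mesothelium behind. Mouse sorts use SCA1, but rats need their own validated marker.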